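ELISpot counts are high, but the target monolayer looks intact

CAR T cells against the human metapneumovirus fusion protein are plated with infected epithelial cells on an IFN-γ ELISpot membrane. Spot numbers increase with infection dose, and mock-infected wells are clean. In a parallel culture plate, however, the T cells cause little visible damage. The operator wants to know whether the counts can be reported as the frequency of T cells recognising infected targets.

A possible cause is activation by free virions, which also display the fusion protein. A spot looks the same whether a particle or a cell provoked it. Mock wells contain neither stimulus, and washing or UV-inactivated inoculum controls miss virus released during incubation. The effect is not established for every CAR, so begin with the first check, which matters most.

1. Remove the targets. Combine 50,000 T cells with no virus or with purified virions at 0.5–8 infectious units per cell for 24 hours. Compare the specific CAR, an irrelevant CAR and non-transduced cells, including anti-CD3/CD28 positive wells. Assay the supernatant or develop spots, plating fewer cells if spots merge. If only the specific CAR responds to virus, it recognises particles.

2. Match the exposure. Measure supernatant genomes by RT-qPCR at all infection doses, then test equivalent amounts of virions alone. Similar responses mean particles could explain the spots. Avoid subtracting them as background, because the stimuli need not add together.

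3. Check the timing. Stain unpermeabilised targets on successive days and choose a day with ample surface antigen. Internal antigen can appear earlier.

4. Measure lysis. Using a reporter virus with non-secreted luciferase, divide the supernatant signal after six hours of coculture by that of infected wells without T cells. Values exceeding non-transduced controls indicate recent lysis. Also test virus-free cells expressing the fusion protein to confirm that cell-bound antigen triggers the receptor.

5. If viral load falls, apply cell-free coculture supernatant to other infected cells, with and without cytokine-neutralising antibodies. Soluble factors can reduce it substantially without T cell killing.

6. Look for suppression. Give the targets an unrelated antigen and test its matching CAR across infection doses. Declining responses suggest inhibition by infection. Virion stimulation could hide this, though that remains a hypothesis.

Unless virions have tested negative, attribute the spots to cell-associated antigen, virion-associated antigen or both. Reserve "recognises infected targets" for results backed by surface staining and specific lysis.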